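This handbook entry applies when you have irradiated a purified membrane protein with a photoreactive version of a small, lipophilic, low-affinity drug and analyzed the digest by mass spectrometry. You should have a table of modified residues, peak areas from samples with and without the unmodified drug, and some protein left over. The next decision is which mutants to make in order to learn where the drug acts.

Use protection by the drug to promote a site, and record lack of protection as unresolved. A genuine site can keep its label under a 100-fold excess, possibly because the probe binds more tightly or the pocket holds both molecules.

1. List all confident adducts, and mark regions without peptide coverage as untested, since a label there could not have been seen.
2. Compute efficiency for each peptide as labeled area/(labeled area + unlabeled area), so that you can compare samples.
3. Titrate the probe over its active range, such as 3, 10, 30 and 100 μM. Early labeling with a plateau suggests a saturable site, whereas linear growth suggests weak or nonspecific binding. Judge shape, because local chemistry affects height.
4. Run replicate competitions at low probe concentration, and retest resistant sites at the lowest measurable one. Less probe is easier to displace, although some real sites may still resist.
5. Rank the sites. Protected sites labeled at low concentration come first. Reproducible, unprotected sites labeled at low concentration come second and advance with structural, simulation or functional support. Nonsaturating sites and those seen only at high concentration come last. Demote any site whose domain can be deleted without losing the drug response, because binding alone does not establish function.
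6. Dock or simulate probe and drug in the conformation the drug stabilizes. The pocket may be one or two helical turns, about 5–11 Å, from the labeled residue.
7. Mutate the lining, and measure baseline function as well as drug response to recognize generally impaired protein. If some response remains, revisit the second tier for another site.

The evidence for missed sites comes from one protein and a poorly ionizing peptide, so their cause and frequency are uncertain. Check that your ranking retains any independently known site. Requiring protection is still reasonable if a few confident hits and an incomplete map will do.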